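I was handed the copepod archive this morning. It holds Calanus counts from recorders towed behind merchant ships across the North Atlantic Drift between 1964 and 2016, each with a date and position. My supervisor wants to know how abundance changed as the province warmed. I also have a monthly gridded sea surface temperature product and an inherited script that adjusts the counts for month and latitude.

Before I write "as the province warmed", I need to know whether the sampled water did. Regional warming is only about 0.01–0.02°C per year, and ships gradually favoring colder longitudes could cancel all of it. The script's month and latitude terms would miss that. In this province I should expect a flat or falling sampled temperature, although route drift is only a plausible explanation.

I'll extract two tables from my one product: the cells and months with tows, binned and weighted like the counts, and every cell and month in the province. Each gets the same fit:

temperature = month effect + a × centered latitude + b × year + error.

The comparison that matters is between the two values of b, with their intervals. Matching seasonal curves won't settle it.

If the slopes disagree, I'll plot tow longitude against year and refit on consistently visited cells. Unless that resolves things, I'll describe Calanus change at the sampled locations and leave regional warming out of the explanation. The ships may simply have reached different communities.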